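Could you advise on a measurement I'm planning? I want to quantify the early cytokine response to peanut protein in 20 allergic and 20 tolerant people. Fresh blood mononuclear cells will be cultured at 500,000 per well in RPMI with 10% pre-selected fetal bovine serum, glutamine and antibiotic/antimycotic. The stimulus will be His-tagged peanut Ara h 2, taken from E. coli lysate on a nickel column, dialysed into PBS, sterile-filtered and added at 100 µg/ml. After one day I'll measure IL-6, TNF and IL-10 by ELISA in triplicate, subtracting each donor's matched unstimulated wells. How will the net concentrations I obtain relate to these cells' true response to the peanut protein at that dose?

Let's follow what goes into the stimulated well. The Ara h 2 comes from E. coli lysate, which is full of lipopolysaccharide. A nickel column leaves some with the protein, dialysis retains it because it forms large aggregates, and it passes through a sterile filter. Nothing in this preparation reliably removes endotoxin.

How much would matter? Monocytes in serum make IL-6, TNF and IL-10 in response to roughly tens of picograms of endotoxin per millilitre, and approach their maximum at around 1 to 10 ng/ml. At 100 µg/ml protein, just one part per million by mass gives us 100 pg/ml. A single nickel purification commonly leaves orders of magnitude more, so we are probably near saturation. The unstimulated wells don't receive this contaminant, so subtraction leaves its effect intact, and pre-selecting the serum doesn't help.

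Now we compare the response we want. Ara h 2-specific T cells are rare, roughly a few to a few tens per well even in allergic donors, while we have tens of thousands of monocytes. Their output of these cytokines after one day should swamp the allergen's contribution.

So the net concentrations will very likely greatly overestimate the true response to peanut protein. We would expect strong signals in both groups, probably nanograms per millilitre of IL-6, with differences mainly reflecting each donor's endotoxin responsiveness. We couldn't simply subtract an endotoxin control, because the responses saturate and interact.

Before using donor samples, we should obtain low-endotoxin natural Ara h 2 or deplete this preparation, then measure endotoxin with a spike-recovery check. We want below roughly 0.1 EU/ml in the well, meaning 1 EU/mg at your dose, and preferably tenfold lower. A mock E. coli purification and a TLR4 inhibitor control would then help show whether any remaining response belongs to Ara h 2.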